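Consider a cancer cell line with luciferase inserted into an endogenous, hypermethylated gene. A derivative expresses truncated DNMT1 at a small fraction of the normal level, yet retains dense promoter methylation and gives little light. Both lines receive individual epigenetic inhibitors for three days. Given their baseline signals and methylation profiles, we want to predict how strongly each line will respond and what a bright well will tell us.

Start with what produces the reading. Light follows transcription, which is restrained by both DNA methylation and repressive chromatin. Bisulfite sequencing measures only the first restraint.

DNMT1 contributes to both, because it copies methylation and helps recruit histone-modifying repressors. A scarce, truncated protein could therefore preserve methylation while leaving chromatin repression barely sufficient. Untreated cells would remain dark, but inhibiting a remaining repressor would release transcription. It follows that matching methylation profiles cannot justify transferring the parental drug response to the derivative.

We thus need two quantities for each line:

F = treated signal / vehicle signal

ΔM = treated promoter methylation − vehicle promoter methylation

For EZH2, EED or class I HDAC inhibition in the derivative, predict F of roughly ten or more and ΔM near zero. Predict much smaller F in parental or UHRF1-hypomorphic cells, whose DNMT1 is intact. For DNMT1 inhibition in the derivative, predict still larger F and negative ΔM. Only measuring ΔM establishes demethylation.

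Support is limited to one allele and cell background, so measure both quantities locally. Restoring full-length DNMT1 would test the proposed recruitment defect.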